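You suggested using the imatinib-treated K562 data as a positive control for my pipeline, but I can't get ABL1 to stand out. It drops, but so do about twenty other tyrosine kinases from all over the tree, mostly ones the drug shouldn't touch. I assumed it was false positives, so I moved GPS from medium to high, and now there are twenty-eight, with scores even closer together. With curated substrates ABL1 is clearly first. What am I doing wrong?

Your pipeline is probably fine. ABL1 coming first with curated substrates means the positive control passed, and I should have said that predicted substrates were unlikely to single it out.

The likeliest cause is that GPS gives many tyrosine kinases, even distantly related ones, largely the same sites. In GPS 5.0, raising the threshold tends to strip away the sites that differed and leave a shared core, which would explain the scores converging. That core may be well-studied sites favoured by the training data, though this is unproven.

The biology adds to this. BCR-ABL drives much of the tyrosine phosphorylation in K562, directly and through downstream kinases, so imatinib lowers it broadly. Against a background of mostly unchanged serine and threonine sites, almost any set of tyrosines will look inhibited. A stricter threshold cannot fix that.

To see how much each contributes, calculate the pairwise Jaccard overlap among the twenty-eight substrate sets at low, medium and high, then score about 1,000 random sets of your tyrosine sites, matched for size. Overlaps above roughly 0.5 mean those kinases are largely being scored on the same evidence. If overlap rises with stringency, remove the sites assigned to the most kinases and recalculate to check for a shared core. If the random sets drop about as far as the real ones, the background is responsible. You may well find both.

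For the next run, start from low for tyrosine kinases (15% false-positive rate) and keep the cutoff with the least overlap and acceptable site coverage. Serine/threonine kinases usually separate best on high. Score tyrosine kinases against quantified tyrosine sites only, requiring at least five substrates each, as these sites are scarce without enrichment. Keep normalising on the whole dataset, and report the overall phosphotyrosine drop separately. Cluster kinases with heavily overlapping sets and report each cluster as one result. ABL1's score may shrink too, because you are now asking whether its sites fall further than other tyrosines.

If they remain inseparable, use curated substrates to name tyrosine kinases and treat predictions as evidence for groups. Even distinct sets are not necessarily accurate. Don't tune GPS until ABL1 wins, as that would overfit your control. Check that CRKL Y207 and STAT5A Y694 fall, if you detected them, and then move on. A MEK inhibitor dataset would make a good second control for the serine/threonine side.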